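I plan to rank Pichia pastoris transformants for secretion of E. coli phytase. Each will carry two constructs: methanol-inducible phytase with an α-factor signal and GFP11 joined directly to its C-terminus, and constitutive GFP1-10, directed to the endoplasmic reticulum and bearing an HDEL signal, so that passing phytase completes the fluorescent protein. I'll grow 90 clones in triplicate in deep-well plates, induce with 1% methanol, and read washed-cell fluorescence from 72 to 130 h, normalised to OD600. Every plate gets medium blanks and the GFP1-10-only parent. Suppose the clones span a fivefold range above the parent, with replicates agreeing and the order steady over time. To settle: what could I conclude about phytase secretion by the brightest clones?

Consider what happens to a phytase molecule that generates signal. Its GFP11 becomes a strand of the GFP barrel, an association that is essentially irreversible. Because the tag is joined directly to phytase and GFP1-10 carries HDEL, the whole complex is now subject to retrieval from the Golgi to the ER. Your washed cells therefore report captured phytase, while the molecules that were successfully secreted have been washed away.

That could still be a useful proxy if the sensor sampled only a small, constant fraction of the traffic. Nothing here ensures that, however. GFP1-10 accumulates before induction and is continually replenished, so it could divert a substantial share of the product. Capture also depends on time spent in the ER, which means that a clone with slow export can be as bright as one with high throughput, or brighter. This matters most among high-copy transformants, where secretion often plateaus or falls as synthesis rises. Some complex may escape when HDEL retrieval saturates, but that also removes signal from the cells.

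The supply of GFP1-10 could also cap the signal. A fivefold spread argues against saturation across the whole set, although the top clones could still be compressed. Agreement between replicates and a steady order show that the clonal differences are real, but stable trapping would give exactly that pattern too.

You could conclude that the brightest clones accumulate the most complemented phytase per unit biomass, probably reflecting higher expression. You couldn't conclude that they secrete the most, and the sensor is probably reducing their secretion. Measure supernatant phytase activity across bright, middling and dim clones, and compare with the tagged construct in a host lacking GFP1-10. For a better fluorescence screen, put a linker between phytase and GFP11 that can be cleaved in the secretory pathway, then validate the signal against secreted activity.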